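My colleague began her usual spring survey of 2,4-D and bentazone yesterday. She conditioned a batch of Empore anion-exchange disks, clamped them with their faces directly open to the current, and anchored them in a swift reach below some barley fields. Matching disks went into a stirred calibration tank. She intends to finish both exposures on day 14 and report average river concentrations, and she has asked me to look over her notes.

The telling detail is fourteen days of swift current on unprotected disks. They can begin losing their structure around day seven, so she may retrieve material she can barely handle, let alone extract. That lifetime is not well established, and spare disks would show whether it applies here.

She should collect this batch within four days and report only presence or absence. For averages, she should restart both exposures with 0.2 µm polyethersulfone covers. Even then, some herbicides get halfway to equilibrium in six days, so retrieval must fall within each compound's calibrated linear period.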